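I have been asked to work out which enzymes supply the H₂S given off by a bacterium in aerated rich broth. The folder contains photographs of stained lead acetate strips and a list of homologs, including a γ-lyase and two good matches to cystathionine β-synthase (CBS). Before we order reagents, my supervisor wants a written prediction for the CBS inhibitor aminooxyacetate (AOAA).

If I simply wrote "less H₂S," I could have the direction backward. Strips show what is made minus what is used, so I'll first check whether those matches are CysK and CysM. Both use up sulfide and need pyridoxal phosphate, which AOAA attacks. If so, with the lyase still running, I predict more H₂S. I can't dismiss this because the broth is rich: either 50 μM AOAA or cysK deletion increases release from *Shewanella oneidensis* in LB. That is one species and an inferred target, so I'll compare drug, deletion and complementation myself, using unsaturated strips.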